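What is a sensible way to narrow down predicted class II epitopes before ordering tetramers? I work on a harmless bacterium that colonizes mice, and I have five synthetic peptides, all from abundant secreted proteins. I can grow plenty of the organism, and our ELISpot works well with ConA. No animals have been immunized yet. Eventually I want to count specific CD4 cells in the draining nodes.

Prime the mice with the peptides, then challenge their T cells with whole killed bacteria in the plate. That asks whether the epitope is naturally processed after its T cells have become plentiful. Priming with the organism can miss an epitope that would make a good tetramer, probably because so many others share the response.

With five candidates, give each its own group: 100 µg peptide plus 25 µg LPS in incomplete Freund's adjuvant, subcutaneously. A sixth group gets adjuvant alone. Twelve days later, combine 500,000 node and spleen CD4 cells with 300,000 irradiated naive splenocytes per well. Set up separate wells for titrated killed bacteria, peptide at 25 µg/mL, irrelevant peptide, ConA and no antigen. Read IFN-γ at about 46 hours.

After background subtraction, a candidate must beat the adjuvant group on both peptide and bacteria. Don't rank by peptide spots, which can be abundant for something never presented from bacteria.

The evidence is narrow, so validate by tetramer enrichment. Colonized mice should have more CD44-high CD4 binders than shams, with minimal CD8 staining.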